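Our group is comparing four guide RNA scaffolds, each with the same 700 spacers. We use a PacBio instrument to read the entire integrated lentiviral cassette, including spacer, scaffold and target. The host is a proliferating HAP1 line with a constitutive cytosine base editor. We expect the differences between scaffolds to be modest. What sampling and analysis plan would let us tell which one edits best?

The customary plan is one late harvest to maximize signal, but it assumes that permanent edits guarantee a rising edited fraction. Cells with little editor activity may expand faster. By about three weeks, editing can be falling and replicates separating enough to obscure your scaffold differences, despite excellent coverage.

Build the experiment around days 10, 14 and 17 instead. Transduce at least twice independently, at about 800 cells per cassette. That window is not established for HAP1, so include days 3, 6, 21 and 27.

Require 100 reads per cassette in each sample under comparison. Graph mean C-to-T editing at protospacer positions 4–8, alongside correlations between transductions and between dates. Accept an unbroken run of high, concordant harvests, ending it when editing or concordance slips.

For each cassette and position, pool that run as total edited reads over total reads. Each transduction still counts as only one replicate. Check their correlation and mean squared difference before combining them. Use your early long reads to measure each guide's correct target pairing, divide its estimate by that fraction, and then compare scaffolds spacer by spacer.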